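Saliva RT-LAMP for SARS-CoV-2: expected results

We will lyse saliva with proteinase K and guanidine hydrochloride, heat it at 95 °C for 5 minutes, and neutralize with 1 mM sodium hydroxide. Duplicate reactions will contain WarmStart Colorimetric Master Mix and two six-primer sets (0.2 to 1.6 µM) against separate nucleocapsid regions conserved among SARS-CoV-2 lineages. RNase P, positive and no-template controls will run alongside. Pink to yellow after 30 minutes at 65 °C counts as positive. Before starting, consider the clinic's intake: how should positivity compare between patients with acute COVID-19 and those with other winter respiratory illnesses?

Each reaction contains twelve primers, some at high concentration, and a winter clinic will supply saliva containing influenza, RSV, rhinoviruses and the seasonal coronaviruses 229E, NL63, OC43 and HKU1. Because the dye reports acidification from any substantial DNA synthesis, it is reasonable to ask whether partial matches to these viruses could turn a tube yellow.

For that to happen, one primer set would have to find several matching sites on the same foreign template. LAMP uses six core regions in the correct order, orientation and spacing within roughly 200 to 300 bases, and the inner primers must generate the self-priming loops that sustain amplification. An isolated partial match may be extended, but it does not create that structure. Seasonal coronavirus nucleocapsid genes differ from that of SARS-CoV-2 at very roughly half their positions, leaving multiple mismatches in a typical primer site, and the other respiratory pathogens have no closely related gene. Adding a second set does not relax the requirements for either. Conservation among SARS-CoV-2 lineages helps detect variants without implying that other coronaviruses share those sequences. Cross-reaction is therefore too unlikely to alter the comparison.

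Positivity should be high in acute COVID-19 and at or near zero in other respiratory illnesses. Most patients sampled in the first week of COVID-19 should give two yellow reactions at 30 minutes, with misses or discordant duplicates concentrated among those with little virus in their saliva. Samples from patients with other infections, including seasonal coronaviruses, should remain pink unless SARS-CoV-2 is also present.

In a valid run, the positive control turns yellow and the no-template control stays pink. RNase P should turn yellow in both patient groups, confirming that a pink viral reaction came from a sample containing amplifiable material.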